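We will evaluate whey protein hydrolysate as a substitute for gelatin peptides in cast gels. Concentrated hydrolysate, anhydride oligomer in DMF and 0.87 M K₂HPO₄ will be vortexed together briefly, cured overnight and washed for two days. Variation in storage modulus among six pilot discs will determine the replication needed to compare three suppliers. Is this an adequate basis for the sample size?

The pilot assumes uniform specimens, yet hardening starts while a strong salt stock is still being distributed. Anything that separates momentarily may be fixed in place, differently in every tube.

Gelatin peptides precipitate with this phosphate, probably by salting out, and give weak, uneven gels if oligomer is present. Whey hydrolysate may do likewise. Your pilot could then understate stiffness and overstate the replication required.

Settle the order of addition before estimating variance. With gelatin the precipitate redissolves, so it is cleared before the oligomer enters, whereas adding phosphate last risks trapping it. For each supplier, mix one volume of phosphate thoroughly with four of hydrolysate for at least 30 s, and verify complete clearing, which isn't assured for whey. Where it clears, add an equal volume of oligomer, vortex for 5 s and cast the pilot discs from that.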